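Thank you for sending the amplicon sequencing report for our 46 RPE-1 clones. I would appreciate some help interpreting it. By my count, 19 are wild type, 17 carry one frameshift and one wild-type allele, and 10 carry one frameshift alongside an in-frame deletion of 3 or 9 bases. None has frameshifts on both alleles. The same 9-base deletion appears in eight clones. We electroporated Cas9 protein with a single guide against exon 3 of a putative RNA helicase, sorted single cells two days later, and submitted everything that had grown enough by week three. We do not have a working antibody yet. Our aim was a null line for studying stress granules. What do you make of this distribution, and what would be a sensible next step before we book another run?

This pattern strongly suggests that the helicase is essential, or needed for clonal growth, in RPE-1. Editing clearly worked, yet every survivor retains a potentially functional allele. Frameshifts usually make up around two thirds of indels, so you would expect several double frameshifts among ten clones edited on both alleles. The recurring 9-base deletion probably reflects microhomology-mediated repair, which could skew those odds. Slow-growing nulls could also have missed your three-week cutoff.

Before booking another run, repeat the electroporation and sample the bulk population on days 2, 7, 14 and 21. Include a second guide in the helicase core and a neutral control such as AAVS1. Sanger sequencing with ICE or TIDE is sufficient. Frameshifts declining relative to in-frame alleles would confirm a fitness cost, whereas stable frequencies would justify recloning and waiting five weeks. If you still have the original plates, genotype any late colonies.

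If frameshifts decline, I would tag both alleles with a degron such as dTAG. Depletion within hours lets you study stress granules before the cells become sick, and including an HA tag solves your antibody problem. For a quicker first look, use two independent siRNAs, check knockdown by RT-qPCR, and induce granules at 48 to 72 hours with 0.5 mM sodium arsenite for 30 to 60 minutes.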